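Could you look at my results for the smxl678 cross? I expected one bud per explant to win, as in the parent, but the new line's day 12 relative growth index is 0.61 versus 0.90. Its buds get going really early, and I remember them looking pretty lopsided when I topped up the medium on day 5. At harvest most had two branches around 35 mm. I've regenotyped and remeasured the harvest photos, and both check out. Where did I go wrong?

Probably nowhere. In some smxl678 backgrounds one bud wins, then stops growing, and the suppressed bud catches up. That fits your lopsided day 5 buds, and the day 12 index would hide that early dominance. Alternatively, competition really is weaker, and remembered lopsidedness can't settle which.

If you have earlier photos, measure those. Otherwise, repeat with about 20 explants each of the line and parent, matching starting bud sizes and photographing daily. Plot each bud separately, and compare the index at equal total branch length as well as by day. A rise then a fall shows catch-up.

If the second bud accelerates only once the first slows, that points to strong competition followed by release. If both elongate together, competition is weaker. Count how often each pattern occurs in each line. Scoring before the first branch stops is a useful supplement, though not a validated correction. Either way, keep the day 12 result and score activation time too.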